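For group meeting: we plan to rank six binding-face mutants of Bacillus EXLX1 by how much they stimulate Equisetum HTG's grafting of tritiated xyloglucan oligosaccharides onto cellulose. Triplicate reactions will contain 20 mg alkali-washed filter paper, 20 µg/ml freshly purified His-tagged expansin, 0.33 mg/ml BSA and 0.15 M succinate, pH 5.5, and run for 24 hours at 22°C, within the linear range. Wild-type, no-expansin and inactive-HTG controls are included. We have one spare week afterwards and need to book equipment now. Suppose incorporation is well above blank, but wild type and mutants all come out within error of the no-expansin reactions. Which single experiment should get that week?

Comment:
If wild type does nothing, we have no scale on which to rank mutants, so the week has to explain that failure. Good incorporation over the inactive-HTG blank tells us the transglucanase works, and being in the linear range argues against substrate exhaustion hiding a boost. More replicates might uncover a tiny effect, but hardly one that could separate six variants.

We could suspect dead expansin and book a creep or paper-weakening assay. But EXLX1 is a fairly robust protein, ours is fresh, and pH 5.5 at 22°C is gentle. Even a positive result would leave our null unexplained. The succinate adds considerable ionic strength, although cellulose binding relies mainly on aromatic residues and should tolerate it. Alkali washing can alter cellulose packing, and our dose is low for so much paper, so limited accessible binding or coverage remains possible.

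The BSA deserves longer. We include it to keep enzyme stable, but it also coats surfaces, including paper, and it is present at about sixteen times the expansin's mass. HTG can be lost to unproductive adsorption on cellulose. That is a reason to keep BSA, because without it any added protein might pass for expansin. What else have we fixed without testing its effect on stimulation? The pH stands out, since being gentle on both proteins does not guarantee a difference between tubes with and without expansin.

I could not predict the shape of that dependence, which has only been found by trying it. On the narrow evidence from others' assays, stimulation survives excess BSA but is negligible at pH 5.5, HTG's own optimum. It tends to be greatest at about 4.5 and moderate at 6 to 6.8, and the dip is unexplained.

So we risk discarding active protein over a buffer choice. We book the scintillation counter and run wild type, no expansin and inactive-HTG blanks at all four pH values, then rank the mutants wherever the blank-corrected stimulation is largest and reproducible.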